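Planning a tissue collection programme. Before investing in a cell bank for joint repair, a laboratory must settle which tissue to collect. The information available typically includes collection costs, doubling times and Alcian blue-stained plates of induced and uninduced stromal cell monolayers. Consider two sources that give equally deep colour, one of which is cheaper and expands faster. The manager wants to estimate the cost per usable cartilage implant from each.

The usual costing treats equal colour as equal cartilage yield, but a source can stain deeply inside its cells and build little cartilage. Before calculating, compare brightfield and phase contrast images. Disregard blue confined to cell bodies, and credit a source only for blue between and beyond cells that reproducibly exceeds its uninduced controls. Cheap, rapid growth cannot make up for absent matrix. The evidence for this check is only qualitative, so take the actual yield for the budget from 28-day 3D cultures.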